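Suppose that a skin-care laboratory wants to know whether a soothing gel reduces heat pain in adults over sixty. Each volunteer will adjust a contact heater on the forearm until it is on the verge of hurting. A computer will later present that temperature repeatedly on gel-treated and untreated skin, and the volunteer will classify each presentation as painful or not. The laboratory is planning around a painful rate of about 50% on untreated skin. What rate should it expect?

The adjustment alone cannot supply that figure, because a level that people select for themselves may feel different during testing. In pain conditioning with vibration cues and lower-back electrical pulses, healthy young adults call a train set just below threshold painful about three quarters of the time.

That number should not be transferred to forearm heat in older people. If having control lessens pain, a similar rise could appear here. If the rise depends on surrounding conditioning trials, it might be absent. The laboratory should regard an excess of painful reports as a risk to measure.

To do so, it should take a few volunteers through the intended session, with the same computer timing, trial order and question. For untreated skin, it should divide painful reports by presentations, looking separately at early and late blocks. The gel's effect should be judged against each person's untreated skin at the same temperature.

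If the untreated rate stays near half, the laboratory should keep its procedure. If it is far higher, it should lower the temperature and repeat the pilot before starting.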